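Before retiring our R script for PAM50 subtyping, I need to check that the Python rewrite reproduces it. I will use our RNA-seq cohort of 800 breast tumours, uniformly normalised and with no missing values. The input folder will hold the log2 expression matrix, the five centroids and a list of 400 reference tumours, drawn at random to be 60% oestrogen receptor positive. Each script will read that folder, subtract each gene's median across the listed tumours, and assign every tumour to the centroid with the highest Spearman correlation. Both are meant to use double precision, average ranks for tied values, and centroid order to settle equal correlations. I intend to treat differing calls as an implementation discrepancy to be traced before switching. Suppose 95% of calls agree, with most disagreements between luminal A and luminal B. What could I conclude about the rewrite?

Five percent of 800 is forty tumours given different answers by what should be the same deterministic calculation. Luminal A and luminal B lie along a continuum, largely of proliferation, so many tumours sit near their boundary. That tells me where any small disturbance would show first. It does not supply the disturbance, because even a borderline tumour gets the same call twice from the same arithmetic.

Is there anything the scripts could legitimately do differently? PAM50 calls are sensitive to the tumours used for centring, and two separate random draws could shift the medians enough to change some luminal calls. But my 400 were drawn once and saved in a list that both scripts read. The matrix and centroids are shared too, and there are no missing values to handle differently. Any flaw in normalisation or in the 60% receptor balance would affect both equally.

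Rounding is also too small. Double precision errors arise around the sixteenth significant digit, while Spearman correlations over fifty untied genes move in steps of about one in ten thousand. Rounding might split an exact tie differently in a rare tumour, but it is not a credible explanation for forty. The rules for tied values and equal correlations are specified, so a script that follows other rules has just the kind of discrepancy I am looking for.

That leaves a real difference in what the programs do, such as selecting the wrong reference columns, taking medians over all 800 tumours or mismatching a gene. The agreement rate cannot tell me which, nor whether the fault lies in Python, since the old R script could be the one departing from the specification.

I would conclude, with high confidence, that the rewrite does not yet reproduce the original. As planned, I would keep R in service and trace the discordant tumours through their medians, centred values, ranks and correlations to the first step where the scripts part, switching only once the differences were explained and resolved.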